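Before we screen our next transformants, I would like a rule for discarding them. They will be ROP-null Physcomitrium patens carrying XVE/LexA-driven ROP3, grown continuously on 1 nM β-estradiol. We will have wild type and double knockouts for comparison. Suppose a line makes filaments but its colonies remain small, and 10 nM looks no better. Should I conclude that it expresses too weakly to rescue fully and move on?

Those two doses cannot tell you that. Some lines need about 1 µM to reach full expression, whereas a strong line can make a roughly thirtyfold ROP excess at 1 nM, which itself impairs growth. With ROP2, the whole progression to nearly normal growth can fit below 1 nM.

Replate at 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM, with wild-type controls on solvent and 1 µM. Examine morphology at every dose, as it distinguishes low doses that RT-qPCR can miss. At the top two, divide ROP3 transcript abundance by total wild-type ROP abundance. Near one half, look for a resemblance to your double knockouts, including extra caulonemata.

My starting expectation is that ROP3 will also show stages below 1 nM, in which case I would try more closely spaced doses around them. Null-looking plants across that range, with more RNA or better growth at 1 µM, would persuade me otherwise. Any gain at that top dose calls for titration between 1 nM and 1 µM.

Keep the line until you have checked both ends.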